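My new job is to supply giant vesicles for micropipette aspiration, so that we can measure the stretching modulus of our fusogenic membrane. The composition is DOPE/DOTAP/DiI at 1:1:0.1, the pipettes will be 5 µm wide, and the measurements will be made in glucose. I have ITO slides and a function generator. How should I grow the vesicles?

I was about to look up two melting points, but there are three components. A few percent of a bulky guest molecule can rearrange its host, and knowing that the chains are molten tells me nothing about whether the layers remain separate.

DiI is that guest here. At this loading the bilayers can become connected by 20 °C, which is probably why bench swelling fails even with plasma treatment and a stronger field. I would have nothing to aspirate, and might wrongly call the membrane too fragile.

So I need the whole mixture to be lamellar while it swells, and the working temperature for that is 3 ± 1 °C. I will hold it there for three hours in 150 mM sucrose, on plasma-cleaned slides. I will increase the amplitude from our DOPC setting run by run, watching diameters, because cold swelling in strong fields may give vesicles too small for my pipettes.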